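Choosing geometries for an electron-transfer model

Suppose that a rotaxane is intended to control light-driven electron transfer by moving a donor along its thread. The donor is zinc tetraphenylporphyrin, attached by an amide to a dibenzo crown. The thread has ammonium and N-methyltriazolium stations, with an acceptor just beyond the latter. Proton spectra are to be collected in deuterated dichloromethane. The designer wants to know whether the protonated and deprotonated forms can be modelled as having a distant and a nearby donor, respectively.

The model first requires a correct assignment of ring position, and the N-methyl signal invites a wrong one. In porphyrin-free shuttles it moves upfield as the ring arrives. With this crown it moves downfield on deprotonation, by roughly 0.6 ppm. Applying the ordinary rule would lead the designer to discard a functioning switch or misassign its states.

1. Record spectra of the starting salt, the deprotonated form and the reprotonated form.

2. For each signal, subtract the starting shift from the shift after base. Transfer to the triazolium is indicated by about +1.5 ppm for the triazolium C–H, +0.7 ppm for its adjacent CH₂ and −1.2 ppm for the CH₂ groups flanking the ammonium. These signals mainly report charge and hydrogen bonding and respond normally despite the porphyrin. Their interpretation has not been tested against another measure of ring location.

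3. Require all three to agree and to return approximately with acid. If they do, accept shuttling regardless of the downfield methyl. Otherwise, postpone the model until switching is confirmed.

4. Consider the donor's position separately from the ring's. One proposal, based largely on calculations, is that the protonated molecule folds so that the porphyrin shields the empty triazolium until shuttling separates them. Alternatively, the porphyrin edge or linker may deshield the methyl when the crown arrives. The reversal cannot distinguish these accounts.

5. Since this design needs a distant porphyrin in the protonated state, compare that state with a protonated porphyrin-free analogue, using the same solvent and counterion. Repeat on dilution. A methyl that remains well upfield of the control supports folding, whereas matching shifts do not rule it out.

Label the two states from steps 2 and 3. If the methyl matches the control, enter the extended geometry as an assumption. If it stays well upfield, set aside distances taken from an extended drawing and include folded geometries in the model.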